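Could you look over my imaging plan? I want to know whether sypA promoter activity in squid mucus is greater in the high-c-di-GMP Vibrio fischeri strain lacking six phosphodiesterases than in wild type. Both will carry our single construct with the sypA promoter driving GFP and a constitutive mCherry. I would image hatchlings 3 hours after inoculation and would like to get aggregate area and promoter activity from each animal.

Most people would outline the aggregates and read both quantities from the same images, and that is right for your experiment.

Separate animals become necessary when this high strain carries the AmCyan/TurboRFP c-di-GMP sensor pFY4535, which leaves it in small, diffuse groups in squid. You are using the GFP/mCherry promoter construct, with which it aggregates just as it does with constitutive GFP.

Inoculate the two strains at equal doses and image at 3 hours, using fixed settings that avoid saturation. Draw your boundaries in mCherry so that promoter activity does not determine the apparent size. Record each aggregate's area and the number per hatchling, entering zero when there are none.

Next, measure both colors inside each boundary and subtract the corresponding background from a nearby region without bacteria. Divide corrected GFP by corrected mCherry to obtain relative sypA activity. Summarize by animal, and compare the strains for both area and activity using this one set of squid.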